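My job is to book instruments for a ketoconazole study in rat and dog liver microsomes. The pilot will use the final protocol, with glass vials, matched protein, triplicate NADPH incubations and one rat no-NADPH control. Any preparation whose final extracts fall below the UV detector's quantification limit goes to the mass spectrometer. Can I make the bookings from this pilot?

I see a single blank serving unlike samples. Wherever several processes remove a substance, such a blank can leave some of the loss wrongly attributed. Dog microsomes might lose far more of a hydrophobic drug non-metabolically than rat microsomes do, and subtracting the rat value could then manufacture their whole apparent turnover.

For that to hurt me, my decision would have to depend on why the drug disappeared. It depends only on how much reaches the detector. An extract is equally hard to measure whichever route emptied it, and the control never enters that comparison.

The pilot will do as designed. I'll compare each preparation's final extracts directly with the quantification limit, book UV time where all three clear it, and reserve the mass spectrometer for the rest.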